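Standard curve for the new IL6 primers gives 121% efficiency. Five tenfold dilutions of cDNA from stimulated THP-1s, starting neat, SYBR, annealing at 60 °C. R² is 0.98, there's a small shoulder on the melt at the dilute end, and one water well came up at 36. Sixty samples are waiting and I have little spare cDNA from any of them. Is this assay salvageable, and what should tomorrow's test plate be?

Yes, it's probably salvageable. The shoulder and late water signal suggest primer dimer, which makes dilute points come up early and inflates efficiency. Neat cDNA may also inhibit the reaction. Refit today's data without the neat point, then without the most dilute, to see which moves the slope towards -3.32.

Tomorrow, use only stimulated THP-1 cDNA, in six fourfold dilutions starting at 1:5. Run triplicates at 100, 200 and 300 nM of each primer, with three water wells and a no-RT control for each concentration. Stay at 60 °C, adding a 62 °C comparison if your block allows.

Choose the condition giving 90 to 110% efficiency, R² of at least 0.99 and one melt peak, with water blank or at least five cycles beyond your last standard. A water product melting below the IL6 peak suggests dimer, whereas a matching peak suggests contamination, so use fresh water and primer dilutions.

Before committing all sixty, test a couple of your lowest expected expressers at 1:5 to check that they fall within the clean range. Diluting also stretches your cDNA. If dimers persist at those levels, order new intron-spanning primers or a predesigned probe assay.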